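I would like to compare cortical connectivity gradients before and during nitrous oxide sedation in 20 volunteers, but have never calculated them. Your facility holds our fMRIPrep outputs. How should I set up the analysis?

I'd use Nilearn to extract regional time series and BrainSpace to calculate the gradients. Request the preprocessed BOLD images, brain masks, confounds files and quality reports for both conditions, and take one volunteer through everything first.

Regress out motion parameters and white matter and CSF signals, filter at 0.01 to 0.1 Hz, and censor frames with framewise displacement above about 0.3 mm. Aim for at least five clean minutes per condition, matched in length within each person. Use the Schaefer 200 parcel atlas, in the same template space as your images, to make one correlation matrix per person and condition. With longer scans, 400 parcels gives finer maps.

In BrainSpace, fix your primary settings beforehand: diffusion embedding with a normalised angle kernel, sparsity of 0.9, alpha of 0.5 and ten components is usual. This can miss range changes with coarse parcels, so also plan to run sparsities of 0.5 and 0.1, plus a cosine kernel at 0.9, checking that its graphs stay connected. Which is best for human data at 200 parcels is uncertain, so report all four with effect sizes and check that the direction agrees.

For each setting, build a reference from the average matrix across both conditions and align each scan to it with Procrustes rotation, because gradient sign and order can vary. The first reference gradient should usually run from sensory to default mode cortex.

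Make that gradient's range your primary outcome and compare conditions with a paired permutation test. Follow up with parcelwise tests, corrected for false discovery rate.

Nitrous oxide can alter movement and breathing, so check whether range changes track motion changes, and repeat the analysis with global signal regression to see whether the result holds.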